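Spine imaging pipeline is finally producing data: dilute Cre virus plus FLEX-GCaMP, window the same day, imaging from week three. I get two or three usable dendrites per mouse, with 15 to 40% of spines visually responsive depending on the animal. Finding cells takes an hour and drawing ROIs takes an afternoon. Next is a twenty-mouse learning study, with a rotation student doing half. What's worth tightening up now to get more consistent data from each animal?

Your yield is reasonable, and much of that spread could be sampling noise from so few dendrites. I'd keep the preparation and standardise these:

1. Use one aliquoted virus batch and a fixed Cre dilution.
2. Map retinotopy, centre the stimulus accordingly, and track running and pupil size.
3. Find cells in a separate session, saving vessel maps and reference stacks. Include spare dendrites.
4. Fix depth range, zoom, power and trial counts.
5. Set exclusion and responsiveness criteria now, including subtraction of dendritic signal, since backpropagating spikes inflate responsiveness. Weak expression can hide small responses, so check whether your dimmer dendrites score lower and, if so, set a minimum baseline brightness relative to noise.
6. Draw ROIs once, blind to group, then register and adjust them across days.
7. Split both groups evenly between you and the student, after independently scoring the same two pilot mice.

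Take two baselines to measure ordinary drift, and treat mice as your replicates.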